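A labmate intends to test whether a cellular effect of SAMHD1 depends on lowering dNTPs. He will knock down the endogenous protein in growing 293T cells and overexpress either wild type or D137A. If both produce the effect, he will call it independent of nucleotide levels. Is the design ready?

It needs a different null. Purified D137A is reportedly defective, but in these cells the mutant lowers dNTPs part of the way, so depletion could explain a shared effect. Since this varies between laboratories, he should compare vector, wild type, D137A and catalytically dead D207N in three independent transfections, measuring dATP and SAMHD1 protein at 48 hours. Provided wild type depletes and D207N matches vector, any reproducible drop marks D137A as depleting. Regardless of that outcome, he should rest his conclusion on D207N.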